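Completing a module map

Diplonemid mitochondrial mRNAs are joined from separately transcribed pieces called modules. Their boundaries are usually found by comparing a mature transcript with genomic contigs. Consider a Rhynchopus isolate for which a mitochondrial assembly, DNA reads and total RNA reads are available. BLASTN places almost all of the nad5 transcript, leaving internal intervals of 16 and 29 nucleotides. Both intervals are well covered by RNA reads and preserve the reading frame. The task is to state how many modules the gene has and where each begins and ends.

Extend the two modules bordering each interval into their genomic flanks, allowing for substitution editing, before proposing any new module. A-to-I and C-to-U edits, read in cDNA as A-to-G and C-to-T changes, often crowd together near junctions. BLASTN stops there, and the edited end of an ordinary module then resembles a missing mini-module. A smaller word size may still miss it. Coverage and an intact frame are expected under either explanation.

Begin by extracting, in transcript orientation, the DNA directly following the upstream match and directly preceding the downstream match. About 45 bases per side suffices here. Replace G with A and T with C in both DNA and cDNA, and continue the alignments without gaps. One neighbour may supply the whole interval, or each may supply part.

Next, return to the original bases. Every difference should be genomic A against cDNA G, or genomic C against cDNA T, since recoding also conceals the reverse changes. Judge the length too: at equal base frequencies, the chance of a recoded match of length L is 0.5^L, or one in eight for three bases. Leftover T runs at the junction may be appended uridines, which reach about 50 nucleotides.

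Where the extension fits, move the boundary and leave the module count unchanged. Annotate the editing cluster and appended uridines separately, and mark bases of ambiguous origin.

Check the result by remapping RNA reads in a reduced alphabet, excluding genomic variants with DNA reads, and seeking precursors that link the interval to both the module body and its unprocessed flank. Editing should usually improve similarity to homologous proteins. Inosines can be tested by glyoxal treatment followed by RNase T1 cleavage and primer extension. Relatives offer only guidance, as individual sites are seldom conserved.

Should both flanks fail, search all contigs and raw DNA reads with equal tolerance, leaving the interval unassigned meanwhile. Short modules can be real, and the evidence for false ones comes from a single species, so test every interval separately.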